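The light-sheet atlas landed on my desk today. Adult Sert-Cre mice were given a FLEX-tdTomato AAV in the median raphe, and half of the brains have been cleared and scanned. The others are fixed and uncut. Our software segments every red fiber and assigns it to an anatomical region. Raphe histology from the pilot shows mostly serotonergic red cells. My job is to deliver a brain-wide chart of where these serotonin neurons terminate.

I should section the remaining brains and verify the red axons in every proposed terminal field before charting it. The software detects tdTomato regardless of which cell made it, and FLEX permits some expression without Cre. A few non-serotonergic neurons could pass almost unnoticed in the pilot histology yet supply an entire patch elsewhere.

I will use the scans to pick locations, then stain for tdTomato, serotonin transporter and serotonin in separate channels. Our light-sheet resolution could merge neighboring fibers, so this needs confocal stacks with a 63×/1.4 lens and a one Airy unit pinhole. A fiber passes when either serotonergic marker stays with it from plane to plane.

Only verified fields enter the atlas. Red-only fibers get a separate layer marked unconfirmed, and nearby reporter-negative serotonin axons will tell me whether antibodies worked at that depth. I have no dependable leak figure for this vector, so I will compute double-labeled length over all red axon length by region and brain. I also want injected Cre-negative controls, although they cannot identify individual experimental axons.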